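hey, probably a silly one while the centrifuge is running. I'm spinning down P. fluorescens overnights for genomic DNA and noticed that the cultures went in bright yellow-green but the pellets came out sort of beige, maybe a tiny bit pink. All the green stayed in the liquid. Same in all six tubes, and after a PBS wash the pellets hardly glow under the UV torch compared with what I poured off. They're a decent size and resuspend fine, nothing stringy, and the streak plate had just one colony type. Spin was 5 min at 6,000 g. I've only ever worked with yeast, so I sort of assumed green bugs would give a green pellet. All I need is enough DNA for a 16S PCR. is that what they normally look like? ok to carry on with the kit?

Yes, that's just how they normally look, so carry on with the kit. The yellow-green is pyoverdine, a water-soluble pigment that the cells secrete to scavenge iron, so it pours off with the medium. The cells themselves are beige, often with a pink tinge from their cytochromes.

Follow the Gram-negative protocol, with none of the lyticase or bead-beating you'd use for yeast. The pellet from about 1 mL of overnight culture is plenty, and much more can clog the column. Around 1 to 10 ng of the DNA will do for a 25 µL 16S PCR.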